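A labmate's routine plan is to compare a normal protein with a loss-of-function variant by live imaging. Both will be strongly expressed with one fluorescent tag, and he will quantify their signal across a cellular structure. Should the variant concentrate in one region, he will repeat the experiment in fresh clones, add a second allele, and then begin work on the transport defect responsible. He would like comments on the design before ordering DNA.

The plan tests whether the pattern repeats, but it never tests whether the pattern depends on the tag. Every clone and allele will carry the same one. The normal protein is no safeguard, because an overproduced mutant can change location between tags while the wild type looks alike with each. This is established qualitatively for one ciliary kinase mutant, and he will have to find out whether it applies to his protein.

Unless independent evidence on the untagged variant already confirms the accumulation, I would put these steps ahead of the extra allele.

1. He should fuse both the variant and the normal protein to a second fluorescent protein that is monomeric and unrelated to the first.
2. He should preserve the promoter, linker, fusion position and genetic background, so that the label is the only design change.
3. He should confirm that the newly tagged normal protein retains its activity.
4. He should image the four constructs in parallel at similar expression. Otherwise, a missing accumulation might simply reflect less protein.
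5. He should plot intensity across the structure and compare variant with normal under each tag. Each feature gets its own assessment, since broad redistribution can survive when a local peak does not.

An accumulation seen both ways is unlikely to be one tag's quirk, and it justifies looking into transport, with overproduction still a possible contributor.

An accumulation seen only one way must be described as tag-dependent. The first tag might create it, perhaps by sticking to itself, or the second might interfere with a real pattern. The comparison cannot decide between these. The first follow-up to try is antibody staining of the untagged variant at the same expression level, including cells without the antigen to expose background.

My recommendation is to order both pairs now and confine the transport work to features that they share.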